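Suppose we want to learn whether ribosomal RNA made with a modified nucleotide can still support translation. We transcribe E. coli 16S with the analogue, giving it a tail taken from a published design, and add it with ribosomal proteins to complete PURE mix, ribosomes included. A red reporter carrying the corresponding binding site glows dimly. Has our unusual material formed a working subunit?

Fluorescence accumulates whenever any ribosome translates that message, so the mix's own ribosomes might explain the glow. Their contribution can be invisible or approach ten percent of normal expression. Laboratories differ, so check yours. Leave out the new RNA and divide this reporter's background-subtracted output by a conventional reporter's.

If you find leak, one possibility is swapping the standard strong Shine–Dalgarno sequence and its 16S partner for their complements, then testing again. That can reach background, roughly two percent. We only need the resident ribosomes to ignore our reporter, whatever else our new subunits read.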